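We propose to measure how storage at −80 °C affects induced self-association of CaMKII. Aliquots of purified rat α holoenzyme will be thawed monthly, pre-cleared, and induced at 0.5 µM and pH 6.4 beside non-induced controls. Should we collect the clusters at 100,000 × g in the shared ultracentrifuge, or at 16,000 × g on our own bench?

Review: One customary setting would decide what counts as a response here. That misleads when the setting was established on a strong responder and is lent to a weaker one, which then reads as background. Pure CaMKIIβ suffers this way. Its clusters, probably smaller or looser, largely escape 16,000 × g and need a harder spin, such as 100,000 × g.

Your aliquots, however, contain only α, the isoform for which the gentler spin works. Nothing is being borrowed, so use your own bench. Spin equal volumes of induced and control reactions at 16,000 × g, and report the pelleted fraction of each for every month.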